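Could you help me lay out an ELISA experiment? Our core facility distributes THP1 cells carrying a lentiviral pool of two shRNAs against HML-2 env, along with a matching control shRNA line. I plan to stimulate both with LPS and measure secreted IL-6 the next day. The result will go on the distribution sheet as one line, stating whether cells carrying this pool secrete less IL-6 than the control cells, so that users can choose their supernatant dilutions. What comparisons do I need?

An shRNA pool aimed at one endogenous retrovirus family can lower several. In THP1 cells, at least one pool against HML-2 env also reduces RNA from families that a sequence search predicts it will spare. Anyone who wants to credit a phenotype to HML-2 therefore has to measure other expressed families first.

Your sheet, however, will say only how cells carrying this pool behave, so that people can dilute their samples properly. That statement holds whichever RNAs the hairpins lower, and the ordinary comparison with control shRNA answers it.

1. Use the stocks you distribute, at similar passage numbers and under the same selection conditions. Confirm the HML-2 knockdown by your usual RT-qPCR, with controls lacking reverse transcriptase.

2. Set up three biological replicates on separate days. In each, seed equal numbers of viable cells from both lines in equal volumes, with and without LPS.

3. Collect all supernatants after the same interval, spin out the cells, and freeze aliquots. Count viable cells at harvest so that you can tell users the density behind each concentration.

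4. Run a few dilutions of each supernatant in duplicate, with both lines and a standard curve on the same plate. Use readings within the range of the curve and correct for dilution.

5. Average the duplicate wells, then calculate the ratio of pool to control for the stimulated cultures in each biological replicate. Find the mean and 95% confidence interval of the log ratios, and convert them back to fold changes.

Go ahead with the two lines you have. Put the ratio, its interval and the working dilutions on the sheet under the heading "IL-6 secretion by cells carrying this shRNA pool, relative to control shRNA."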